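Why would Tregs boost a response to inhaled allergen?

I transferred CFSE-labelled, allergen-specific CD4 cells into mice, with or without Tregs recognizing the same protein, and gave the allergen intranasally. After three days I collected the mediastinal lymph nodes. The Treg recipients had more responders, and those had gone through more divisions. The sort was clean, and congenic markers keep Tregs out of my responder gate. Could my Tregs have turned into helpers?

You sampled only the draining node, on only one day. Divided cells may already have left your control nodes, whereas Tregs seem to retain them, so working Tregs could produce this picture.

Repeat on days 3, 4 and 5 with three to five mice per group daily. Record absolute responder numbers and CFSE profiles in mediastinal node, spleen, lung and a distant node. A nodal surplus with deficits in spleen and lung points to retention. Lower totals and brighter CFSE with unchanged death indicate suppression. Evidence for retention is limited, so let those organs decide.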